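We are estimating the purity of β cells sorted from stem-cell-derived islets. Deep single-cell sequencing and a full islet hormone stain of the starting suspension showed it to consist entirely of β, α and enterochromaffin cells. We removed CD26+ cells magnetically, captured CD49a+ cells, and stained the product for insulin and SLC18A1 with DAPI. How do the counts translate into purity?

A hasty correction for δ cells would report contaminants that are absent here. For each cell type, number recovered = number loaded × probability of surviving both selections. When δ cells are loaded, they can follow β cells, and insulin must be paired with somatostatin to identify them. Labs differ on this, so check each new batch.

Your input contained no δ cells, making their term zero at any probability. The total reduces to β + α + enterochromaffin cells. Keep your panel and calculate purity = insulin-only cells / all DAPI+ cells.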